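Any contest held under one set of conditions favors the entrants most at home in them. Screen fungal glutathione transferases only with their usual partner molecule, glutathione, and some of these enzymes appear dead, probably because it occupies space the test chemical needs. Without it, they work.

Or mix an antibody with its target on ice. It may block the human cell-death protein BAK yet miss the mouse version, which it binds efficiently only when warmed. The chemistry differs, but both negative verdicts depend on the setting.

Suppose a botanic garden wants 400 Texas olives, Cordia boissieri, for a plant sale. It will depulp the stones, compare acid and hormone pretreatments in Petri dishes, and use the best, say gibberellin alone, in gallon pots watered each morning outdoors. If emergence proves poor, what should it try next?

The alternatives will have been eliminated in surroundings unlike those where they were needed, so the losers may have been misjudged. The dish does for a combined treatment what glutathione does for the hidden enzymes, or ice for the antibody. It may also prop up gibberellin by keeping it against a stone it enters poorly. That mechanism is unproven, but the garden could easily condemn sound seed.

It should bring back the full combination. Though evidence comes from just one site, steps that look pointless or damaging in dishes can together raise about half the seed in soil, where gibberellin alone fails. Treat with 95% sulfuric acid for two hours, then neutralize, rinse and dry. Soak for a day in 100 mg/L gibberellin, dry, and finish with 3% indole-3-butyric acid powder. Sow in the usual pots alongside untreated and simpler-treatment groups, and count live seedlings for no less than two months.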